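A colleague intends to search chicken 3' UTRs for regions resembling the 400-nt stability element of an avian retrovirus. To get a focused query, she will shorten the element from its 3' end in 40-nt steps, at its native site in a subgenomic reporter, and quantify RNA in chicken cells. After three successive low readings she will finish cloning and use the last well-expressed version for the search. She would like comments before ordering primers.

The assay is suitable, but the stopping rule needs to change. In this element, losing roughly 40, 80 or 120 nt lowers RNA, while losing 133–153 nt removes an entire flanking hairpin and preserves activity. Her rule would halt just before the recovery. The query would run about 150 nt too long, and could favour matches to RNA that is unnecessary at this site.

I recommend the following revision.

1. Predict the secondary structure and mark where the 3' hairpin begins, so that the fold guides primer placement.
2. Add two or three endpoints beyond the inactive ones, with at least one leaving none of the hairpin. This is the change that matters most.
3. Transfect in replicate, always including the full element and a reporter without it.
4. Place the boundary at the shortest active version. Its activity shows that the deleted RNA is dispensable here, whatever makes the intermediate versions fail. Should nothing recover in her reporter, she should provisionally keep the last active endpoint and try a same-length scramble before describing the sequence as necessary.
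5. Map the 5' side and combine both trims in one construct. Compare that construct under dominant-negative Upf1, which inhibits nonsense-mediated decay, with itself under wild-type Upf1. A protected transcript stays near normal in both, while the element-free transcript rises when decay is inhibited.
6. Retain flanking RNA whenever the element goes to a new position. Its 155-nt core works at the native site but fails just after a premature stop further upstream, although the full element works there. That is also a reason to clone cellular hits with generous flanks and shorten them only after testing.

She should add the deeper primers to this order and run the search with the confirmed core.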